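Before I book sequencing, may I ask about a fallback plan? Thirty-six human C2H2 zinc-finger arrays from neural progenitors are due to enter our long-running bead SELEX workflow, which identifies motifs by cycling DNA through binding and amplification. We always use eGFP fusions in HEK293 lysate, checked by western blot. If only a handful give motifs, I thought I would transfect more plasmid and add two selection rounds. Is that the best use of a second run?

Most people would reach for more protein and more rounds, but that leaves the source unchanged, and failed preparations often blot as strongly as successful ones. A handful is the expected return. On beads, HEK293 lysate delivers motifs for under a fifth of human C2H2 arrays, whereas wheat germ extract delivers them for about half.

Differences in fusions, beads and washing might account for part or all of that advantage, so put one comparison plate ahead of your main run. Pick a dozen or so C2H2 proteins with established motifs, and produce each eGFP fusion in both lysate and TNT SP6 high-yield wheat germ extract. Select in duplicate with the same beads and washes, alongside eGFP by itself.

Tally the expected motifs. A clear wheat germ lead means you should switch, with lysate as your fallback. Without one, keep lysate. Failure on both sides calls for checking capture, washes and library.

Retain every preparation that gives a confirmed motif, and mark the remaining arrays unresolved. Book the comparison plate first.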